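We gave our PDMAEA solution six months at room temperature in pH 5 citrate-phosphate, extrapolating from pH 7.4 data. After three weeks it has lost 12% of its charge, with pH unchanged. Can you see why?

Most likely the extrapolation overestimated the protection at pH 5. Assuming that hydrolysis tracks hydroxide concentration predicts a roughly 250-fold slowdown, but expect nearer tenfold, possibly because neighbouring amines alter the ester's environment. Hydrolysis is also fastest in about the first day, so long-term averages understate early loss. If you allow only a few percent, expect days at room temperature. The steady pH only shows that your buffer is working.

Two other things could contribute:

- Citrate and phosphate may catalyse ester cleavage. Compare 10, 50 and 100 mM buffer at matched pH and ionic strength. If the rate rises with concentration, use the weakest buffer that holds the pH.
- The assay may overstate the damage. Each cleavage removes an amine and leaves a carboxyl group, so a 12% net charge loss could mean as little as 6% hydrolysis. Citrate binding can also lower apparent charge, so compare against fresh polymer in the same buffer.

The quickest check is a proton NMR of the stored solution with 10% D2O and water suppression, integrating the sharp dimethylaminoethanol peaks against the broad polymer ones. If there is little free alcohol, suspect the assay.

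Withdraw the six-month date. For a liquid stock, try pH 3 to 4 in dilute HCl, refrigerated or frozen, and set its life from measurements under those conditions. Measure the released fraction x immediately, several times on the first day, then daily for at least a week. Fit early and late slopes to −ln(1 − x) against time, read off when you reach your allowance, and confirm with a separate batch aged to expiry. If you need six months, the dry hydrochloride salt, kept cold and desiccated, is the safer choice.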